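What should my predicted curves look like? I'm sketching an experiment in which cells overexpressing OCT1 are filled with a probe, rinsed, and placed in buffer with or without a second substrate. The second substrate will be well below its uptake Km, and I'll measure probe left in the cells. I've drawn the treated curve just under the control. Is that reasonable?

It could lie well above the control. You are assuming weak trans-stimulation, but the partner can inhibit efflux, leaving around twice as much probe by two minutes. Blockade from inside is one possible reason. Being below Km, or failing to inhibit uptake, doesn't make the effect small.

If the partner reproducibly increases probe accumulation in an uptake assay, provisionally draw its curve higher. Then measure treated-to-buffer retention at zero, under a minute, and 2, 5 and 10 minutes, also in empty-vector cells. The twofold estimate rests on little evidence, and some pairs stimulate efflux or do nothing.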